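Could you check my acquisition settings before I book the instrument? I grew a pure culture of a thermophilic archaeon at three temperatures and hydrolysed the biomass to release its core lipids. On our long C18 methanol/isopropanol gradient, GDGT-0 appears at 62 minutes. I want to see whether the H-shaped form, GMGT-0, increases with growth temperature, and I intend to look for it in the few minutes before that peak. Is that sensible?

Yes, go ahead. An early window causes trouble when the target is branched, since brGMGT-1a can sit within the minute after brGDGT-1a on C18. Your archaeal lipids are isoprenoid, and those bridged forms do elute a few minutes ahead of their unbridged partners in reversed phase.

Extract m/z 1300.307 and begin with the stretch leading up to 62 minutes. Confirm by MS/MS that loss of a whole alkyl chain is suppressed, because GDGT-1 shares that formula. Then compare areas across temperatures, normalised to an internal standard and the biomass extracted.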